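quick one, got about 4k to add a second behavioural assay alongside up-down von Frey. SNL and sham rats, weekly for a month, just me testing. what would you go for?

I'd add acetone cold testing. It is usually robust after SNL, repeats well weekly, uses your existing mesh rack and costs almost nothing.

1. Finish von Frey first, then leave the rats to settle for 15 minutes.
2. Apply 50 to 100 microlitres to the plantar paw from a blunt syringe, keeping the volume fixed and the tip off the skin.
3. Time lifting, shaking and licking for 60 seconds, ignoring the initial startle.
4. Average three trials per paw, five minutes apart, and collect two baselines before surgery.

Spend a few hundred on a camera and lighting, and have someone code the filenames. Since you're testing alone and SNL paw posture gives the group away, recordings also let a colleague check your scoring. An occasional drop of skin-temperature water tells you whether they're just responding to touch.

Up-down misses hyperalgesia, which shams can still have two weeks after transverse process removal. This varies between labs, so check yours by grading responses (0 none, 1 twitch, 2 withdrawal, 3 escape, 4 licking) at forces well above threshold, at baseline and days 14 and 28. Compare the change in area under that curve with naive rats.

If heat matters to your question, a used Hargreaves unit may fit the budget, though heat hypersensitivity is less consistent after SNL. If you want something beyond reflexes, build a light/dark box for place escape/avoidance and run it once near the end, since learning complicates weekly repeats. I'd skip weight bearing, because motor deficits muddy it in this model.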